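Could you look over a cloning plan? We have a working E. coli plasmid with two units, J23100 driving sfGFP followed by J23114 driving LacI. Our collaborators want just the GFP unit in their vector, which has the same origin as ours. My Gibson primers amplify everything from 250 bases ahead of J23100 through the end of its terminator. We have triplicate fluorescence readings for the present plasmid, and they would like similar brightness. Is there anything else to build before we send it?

The usual approach is to copy the unit across and expect similar output, and its flaw is that a short promoter's strength also depends on the bases just before it. RNA polymerase touches DNA upstream of the -35 box. If cloning puts a different scar or neighbor there, expression can move by an order of magnitude, and you would need to restore the junction or screen for a spacer that recovers the old level.

Your primers avoid that situation. The amplicon includes 250 bases ahead of J23100, so the original junction and the whole contact region come along intact. The Gibson seam lies well outside them. You have nothing extra to build, and I would go ahead as follows.

1. Amplify with a high-fidelity polymerase, treat with DpnI, and purify the fragment.
2. Assemble it into the linearized vector and transform.
3. Sequence the insert and both seams.
4. Measure the old and new plasmids together in the same strain and medium, subtracting autofluorescence.

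Send the verified clone along with those readings.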